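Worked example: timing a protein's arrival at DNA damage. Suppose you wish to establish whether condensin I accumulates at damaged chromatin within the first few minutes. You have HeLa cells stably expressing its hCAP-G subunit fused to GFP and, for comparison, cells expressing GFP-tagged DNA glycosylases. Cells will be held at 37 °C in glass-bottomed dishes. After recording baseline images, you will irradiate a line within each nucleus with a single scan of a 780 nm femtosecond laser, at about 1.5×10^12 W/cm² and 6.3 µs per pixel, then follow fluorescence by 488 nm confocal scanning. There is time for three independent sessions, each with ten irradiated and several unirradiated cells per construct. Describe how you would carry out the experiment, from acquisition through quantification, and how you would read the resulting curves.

The timescales are well separated. At 6.3 µs per pixel, a line of a few hundred pixels takes roughly a millisecond or two. The pulse may bleach GFP locally, but mobile protein should refill a micrometre-wide stripe within seconds, whereas recruitment is being followed over minutes. Refilling alone only restores the signal towards that of the surrounding nucleoplasm.

Supply deserves more attention, because condensin I is mostly cytoplasmic in interphase. However, if the stripe occupies roughly 5% of the nucleus, doubling its signal takes only about 5% of the nuclear pool. Dim fluorescence is therefore a greater limitation than exhaustion, and the confocal section should exclude the brighter cytoplasm.

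GFP itself could conceivably collect at the lesion, but it has little affinity for damaged chromatin and normally diffuses freely through it. Sustained enrichment would require substantial trapping, which is unlikely without gross optical damage. A few GFP-only cells would document this, though the interpretation is unlikely to change.

For acquisition, select interphase cells with comparable expression, record five to ten baseline frames, irradiate, and image every 2 to 5 seconds for a minute, then every 10 to 15 seconds to about ten minutes. Keep the laser dose fixed, 488 nm power low and nuclear pixels unsaturated. Exclude cells with bubbles or rupture. After correcting for movement and subtracting background, divide stripe intensity by whole-nucleus intensity and normalise to baseline. Treat mock stripes in unirradiated cells identically, and summarise each session separately.

The glycosylases should rise within seconds to tens of seconds, confirming base damage. A sustained hCAP-G rise above both baseline and mock curves shows condensin I accumulation within that window, while a dip that merely recovers indicates bleaching. Compare onset and half-rise times, since amplitudes depend on each free pool. A flat hCAP-G curve with responding glycosylases means no detectable recruitment at this dose. The design can answer the question as planned.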